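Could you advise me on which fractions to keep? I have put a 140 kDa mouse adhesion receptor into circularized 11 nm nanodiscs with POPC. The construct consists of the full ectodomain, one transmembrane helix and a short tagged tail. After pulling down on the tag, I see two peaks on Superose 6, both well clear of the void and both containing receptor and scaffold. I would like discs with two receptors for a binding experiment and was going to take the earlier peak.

Take the earlier peak, as you intended.

The order becomes doubtful when a protein fills much of a closed belt and has little bulk outside it. An additional copy then mostly replaces lipid, so doubly occupied discs can run behind singly occupied ones, even level with singles in a smaller scaffold.

Your receptor crosses the membrane with just one helix. That covers perhaps 1.5 nm² of a bilayer of about 64 nm². At 0.6 nm² per lipid in each of two leaflets, it displaces around five lipids out of two hundred. The disc is practically unchanged, while the second ectodomain adds well over 100 kDa in solution. Two receptors should make the larger particle.

Pool the center of each peak separately, and reinject a little of the early pool to see that it stays in place. Then run both pools on a gel beside known amounts of receptor and scaffold. Twice the receptor-to-scaffold molar ratio gives the copies per disc. If the early pool comes out near two, go on to your binding experiment.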